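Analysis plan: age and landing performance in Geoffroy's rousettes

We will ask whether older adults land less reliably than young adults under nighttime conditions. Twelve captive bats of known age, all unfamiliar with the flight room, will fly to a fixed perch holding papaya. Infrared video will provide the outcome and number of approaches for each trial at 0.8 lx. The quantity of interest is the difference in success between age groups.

Train every bat at about 28 lx, retrain it at 0.8 lx, and analyze only trials collected after it has passed both stages. Passing means 80% success on two consecutive days, with varied release locations and three minutes of rest after landings. The perch will remain on one marked spot throughout.

Using 0.8 lx from the beginning could leave capable fliers ignorant of the perch's location. Both groups might then score poorly, concealing any age difference.

The primary outcome will be each bat's proportion of successful landings, including those after repeated approaches, since circling is expected in dim light. Direct landings will be secondary. We will report the difference between group means with a confidence interval, treating the bat as the unit. Trials to criterion and failures to qualify will be listed by age and stage.

The rationale comes from limited work on Egyptian fruit bats and may not hold for this relative, so we will inspect the first animals' learning curves before proceeding. Conclusions will concern a familiar perch, where memory and residual vision may both contribute.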